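An hour at 39 °C can expose muscle fragility in steroid-treated zebrafish larvae. I read today that larvae fixed at rest may look undamaged even with their wasting genes switched on. Warmth makes them swim, and the strain probably detaches fibers that were already weak.

My other reading concerned SEC23A, which helps move proteins toward the cell surface. Its loss is barely noticeable at low cargo levels but obvious at high ones, probably because its partner SEC23B can cover only so much. In both cases an undemanding test makes a real effect look like nothing.

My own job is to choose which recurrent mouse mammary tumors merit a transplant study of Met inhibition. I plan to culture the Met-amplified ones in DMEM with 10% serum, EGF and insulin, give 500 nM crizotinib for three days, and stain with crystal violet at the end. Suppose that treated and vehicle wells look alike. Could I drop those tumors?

I'd be ruling something out in the animal from a single simplified condition. Met's equivalent of swimming or heavy cargo is stimulation by HGF, which stroma can provide and my medium may lack. Matching stains could mean that neither well grew, and I'd discard tumors that might respond in mice. Unlike heat, though, this stimulus may be needed to keep the right cells in culture, so adding it only at the end could be too late.

So I couldn't drop them. Amplified cells can remain dependent on HGF despite serum, EGF and insulin. The findings elsewhere are inconsistent, which means checking each line. I'll plate with 250 ng/mL HGF, keep a smaller culture without, and verify Met copy number against the tumor. Then I'll take starting and final counts for vehicle, HGF, crizotinib, and HGF plus crizotinib, calling a line insensitive only against a control that proliferated.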